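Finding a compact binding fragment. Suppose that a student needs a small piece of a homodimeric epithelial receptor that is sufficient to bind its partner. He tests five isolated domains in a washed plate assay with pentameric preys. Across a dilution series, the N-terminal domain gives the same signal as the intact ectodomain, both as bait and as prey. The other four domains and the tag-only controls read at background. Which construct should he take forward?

The usual approach is to keep the positive fragment and set the others aside. Its flaw is that a blank well cannot exclude a domain. A piece of a homodimeric receptor can be negative in both orientations and nevertheless bind with about intact affinity when immobilised for surface plasmon resonance. This matters when negative readings are about to justify engineered dimers or a claim that the site spans several domains.

The student's choice rests on a positive reading. One domain already reproduces the intact protein's behaviour, the controls are clean, and sufficiency is all he wants to establish. Nothing learned about the remaining four could undo that finding, so the usual approach is correct and no further binding test is needed.

He should keep the construct boundaries he tested, scale up expression and purify the protein as normal. His report should show its dilution curve beside those of the ectodomain and the tag, and list the other domains as giving no detectable plate signal. He can conclude that the N-terminal domain is sufficient for binding and take it forward.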